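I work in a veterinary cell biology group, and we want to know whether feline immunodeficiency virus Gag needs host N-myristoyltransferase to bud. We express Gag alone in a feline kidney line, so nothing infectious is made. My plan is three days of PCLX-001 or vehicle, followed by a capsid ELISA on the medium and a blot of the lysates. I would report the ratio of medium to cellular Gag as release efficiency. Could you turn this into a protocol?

Add a measurement of pelleted Gag, and base your conclusion about budding on that. A capsid ELISA counts soluble and particle-associated antigen together. When myristoylation is inhibited, HIV-1 Gag can apparently leave cells unassembled, raising total antigen as much as roughly threefold while particles become undetectable. If feline Gag behaves similarly, your proposed ratio would report improved budding during an assembly block. The evidence for that rise is narrow, so let your own samples establish its direction and size.

1. Titrate the drug in your feline cells. Choose a dose that reduces incorporation of a clickable myristate analog without reducing viability, because dying cells release Gag. Even a doubling can turn a tolerated dose into a toxic one.
2. Treat from the start of Gag expression, with matched vehicle cultures, and collect equal volumes of medium and the cell lysates.
3. Clear the medium at 3,000 g for 10 minutes. Set aside an aliquot for ELISA, and label that result "total supernatant capsid antigen".
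4. Layer the remainder over 20% sucrose and spin at roughly 120,000 g for one hour at 4°C. Blot equal proportions of each pellet for Gag, and blot the lysates too.
5. Divide treated by vehicle separately for total, pelleted and cellular Gag.

Less pelleted Gag with steady cellular Gag supports a block in particle production. If the total rises as well, soluble release is the likely explanation, which you can confirm by assaying the layer above the cushion. If cellular Gag falls, reduced supply may explain part of the loss.

Should a pellet appear empty, spike a treated sample with vehicle supernatant and check that the band returns. Adding 1% NP-40 before a parallel spin tests whether pelleting depends on membranes, and proteasome inhibition tests whether degradation explains the missing particles.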